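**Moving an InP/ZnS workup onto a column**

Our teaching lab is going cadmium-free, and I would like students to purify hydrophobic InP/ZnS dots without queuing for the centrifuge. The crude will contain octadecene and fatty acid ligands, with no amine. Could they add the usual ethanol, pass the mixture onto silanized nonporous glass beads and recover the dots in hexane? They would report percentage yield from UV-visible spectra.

**Best answer:** Try methanol for loading first, and test it before writing the handout. Hydrophobic CdSe/ZnS dots stay on such beads when loaded with methanol, which leaves the oil undissolved. Ethanol clumps those dots, but the clumps don't visibly stick to flat slides, so a good pelleting solvent can't be assumed to give capture. Whether it does in a column is still open.

The methanol procedure is known for one CdSe/ZnS crude containing oleylamine. Your particles differ and you have no amine, so you need your own check.

Swirl a little crude with beads and methanol, looking for coated beads rather than free droplets or flocs. Then condition and load a small column with methanol. Wash with two elution volumes of methanol and half a volume of ethanol, where one volume clears 99.5% of a dye pulse. Elute with hexane.

For feed, waste and product, multiply first-exciton absorbance by dilution factor and volume. Yield is product over feed.

If the column holds your dots, give the class that sequence. Otherwise, try another solvent or coating, or keep the centrifuge.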